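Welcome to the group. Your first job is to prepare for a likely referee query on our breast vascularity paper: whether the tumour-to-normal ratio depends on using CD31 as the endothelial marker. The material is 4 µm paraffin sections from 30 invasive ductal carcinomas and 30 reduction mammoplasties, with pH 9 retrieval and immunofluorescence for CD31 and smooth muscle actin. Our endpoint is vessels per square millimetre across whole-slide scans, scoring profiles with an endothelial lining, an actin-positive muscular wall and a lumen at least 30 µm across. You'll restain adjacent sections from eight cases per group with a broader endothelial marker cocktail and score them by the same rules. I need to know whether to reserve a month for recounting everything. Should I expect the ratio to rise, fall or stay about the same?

For the ratio to move, the cocktail has to change our counts proportionally more in one group than in the other. The obvious route is that CD31 misses some immature tumour endothelium, which a broader stain would recover. But sprouts and capillaries fail our lumen and wall rules however brightly they stain. We are counting arterioles, muscular venules and larger vessels, where CD31 is dependable after pH 9 retrieval, and even a patchy lining is usually recognisable.

Could we gain or lose false vessels instead? Actin also marks myoepithelium, so a normal duct offers both a lumen and a positive ring. If the cocktail contains CD34, it will light up the fibroblasts around those ducts, which could inflate the normal count. However, that signal lies outside the actin ring, and the lumen is still lined by epithelium, so our lining rule rejects it. Tumour myofibroblasts are also actin positive, but we are not changing that stain, so they should affect both counts alike.

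CD31 itself labels some macrophages and plasma cells, but they do not form lined, muscular tubes. The cocktail may reveal more lymphatics, but most lack a muscular wall, and collecting lymphatics should be too few to matter much. Autofluorescent red cells and elastin are present in both runs. Finally, a 30 µm lumen will generally persist into the next 4 µm section, so we will mostly be scoring the same vessels, with borderline profiles falling either way.

None of these gives us a convincing reason for a shift. I am fairly confident that the ratio will stay about the same, so we should restain the sixteen cases as planned and not reserve the month.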